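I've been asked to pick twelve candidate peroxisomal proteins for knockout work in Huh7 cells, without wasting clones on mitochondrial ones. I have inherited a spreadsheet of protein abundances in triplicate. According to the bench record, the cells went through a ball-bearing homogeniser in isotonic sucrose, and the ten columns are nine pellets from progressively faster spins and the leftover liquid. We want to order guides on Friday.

Gentle lysis followed by nine spins is what matters here, because it can give peroxisomes and mitochondria distinct profiles despite mixed pellets, probably through size. I'll divide each row by its total and shortlist proteins tracking peroxisomal markers throughout.

Starting again with 8–18% equilibrium iodixanol could separate them less well, though pelleting plus denser iodixanol works in mouse liver, where peroxisomes band denser. My bigger worry is endoplasmic reticulum (ER) impostors, since pelleting is weakest for peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Those expectations come from one human line, and experience elsewhere is mixed, so I'll plot all these markers before ordering.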